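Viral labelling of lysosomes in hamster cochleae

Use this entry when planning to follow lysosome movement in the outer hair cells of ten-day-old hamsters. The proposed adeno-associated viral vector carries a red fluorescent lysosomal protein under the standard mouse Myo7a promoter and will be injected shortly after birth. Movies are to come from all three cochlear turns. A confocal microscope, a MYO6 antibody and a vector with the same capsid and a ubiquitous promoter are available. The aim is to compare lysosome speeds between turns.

In six-day-old Myo7a::Actin-GFP mice, this promoter labels inner hair cells clearly but misses most outer hair cells, including essentially all basal ones. Whether hamsters share the pattern has to be determined. If they do, filming whatever glows would leave the base unsampled.

1. Inject a few animals with the ubiquitous-promoter vector, using the planned route and dose. Confirm that it labels outer hair cells in every turn, and fix delivery first if it does not. A cell that receives no vector stays dark under any promoter.

2. Inject a few others with the Myo7a vector and collect their cochleae at day ten. Coverage at another age does not establish coverage on the day of filming.

3. Counterstain for MYO6, which marks hair cells whether or not they express the reporter. Do not take MYO7A staining as evidence of promoter activity, since in mice it also labels cells that the promoter misses.

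4. Image every turn with identical settings, so that changes in gain cannot hide a gradient.

5. Calculate the positive fraction as reporter-positive cells divided by MYO6-positive cells. Keep inner and outer hair cells separate in the apical, middle and basal turns. These six fractions matter most, because a pooled figure lets bright inner cells conceal absent outer ones.

6. Keep the promoter if outer hair cells in every turn are bright enough to track lysosomes. If both cell types are dim, troubleshoot the construct and detection, because the fault is not confined to outer cells.

7. If inner cells are bright and the required outer cells are too dim, try Myo15 or Pou4f3 regulatory elements. Treat these as candidates, repeating the counts and examining onset, expression in other cells and effects on hearing. Adopt one only when it covers outer hair cells in all three turns at day ten.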